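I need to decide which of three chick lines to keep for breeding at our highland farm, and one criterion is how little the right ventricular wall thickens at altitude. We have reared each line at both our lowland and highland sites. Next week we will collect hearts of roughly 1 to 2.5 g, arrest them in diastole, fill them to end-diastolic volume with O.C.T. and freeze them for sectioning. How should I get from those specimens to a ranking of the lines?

Change the fill first, because your ranking depends on the wall most likely to break. End-diastolic volume is about three times what you should inject, and even one stroke volume can rupture the right ventricle during freezing. The likely reason is that O.C.T. expands when the wall can no longer stretch. If thin walls are lost more often, the surviving hearts could misrepresent how much each line thickens.

1. Weigh each empty heart and predict its stroke volume in millilitres as 0.175 × M^1.05, with M in grams.
2. Put half that amount into each ventricle. This is about 0.09 mL at 1 g and 0.23 mL at 2.5 g. Aspirate anything extra, even if the heart looks fine.
3. Freeze and cut some spares from both sites before committing the rest, since one half is not a proven optimum. Splits in the right free wall or escaped medium call for a smaller fraction. If a chamber collapses, rule out leakage before increasing it. Settle on one fraction for all six groups.
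4. Freeze each heart with its long axis aligned, since slanted cuts would look like thickening.
5. Advance transversely in 500 micrometre steps, taking calibrated photographs on the specimen holder.
6. Moving toward the apex, find the final two consecutive sections containing the muscular right atrioventricular valve. Average ten readings along each free wall in both. Exclude torn hearts and record their groups.
7. Divide each thickness by 2 × √(A/π), where A is the whole section's area, and average the two right-wall values for each bird.
8. Model that index using line, site and their interaction. Rank the lines by their highland minus lowland difference, with confidence intervals.

The ranking compares standardized preparations and does not give wall thickness in the living chick. Where differences between lines are uncertain, let your other breeding criteria decide.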